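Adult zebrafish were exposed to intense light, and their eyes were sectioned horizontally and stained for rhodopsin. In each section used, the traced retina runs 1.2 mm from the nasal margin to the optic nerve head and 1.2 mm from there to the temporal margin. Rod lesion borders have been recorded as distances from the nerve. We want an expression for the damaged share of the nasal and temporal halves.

An arc of length L has halves that meet at L/2. Dividing at a nerve in position n therefore misassigns any damage between n and L/2. This matters in dorsoventral zebrafish sections, where the nerve sits ventrally and a mostly ventral rod lesion can be scored as dorsal.

In these sections, L = 2.4 mm and n = 1.2 mm, so n = L/2 and nothing can be misassigned. Split at the nerve as usual. Each half's damaged percentage is 100 × its lesion length in millimetres ÷ 1.2.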